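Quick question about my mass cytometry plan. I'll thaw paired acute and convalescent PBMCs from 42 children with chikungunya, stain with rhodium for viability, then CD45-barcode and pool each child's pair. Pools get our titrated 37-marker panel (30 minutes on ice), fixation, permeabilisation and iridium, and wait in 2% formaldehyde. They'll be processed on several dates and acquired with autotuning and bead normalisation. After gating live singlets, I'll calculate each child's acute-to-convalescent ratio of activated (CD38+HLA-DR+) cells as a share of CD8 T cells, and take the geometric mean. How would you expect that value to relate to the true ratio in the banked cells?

The thing I'd think through is the spread of processing dates, since staining intensity and instrument sensitivity will vary somewhat, and beads only correct the instrument's part. To distort your ratio, though, that variation would have to treat acute and convalescent cells differently. Each child's two samples share a tube, antibody cocktail, fixation and acquisition, so date can't line up with disease stage.

Could a dim day still matter? It might move some borderline cells across the CD38 or HLA-DR gate, and that won't cancel perfectly if the two samples have different intensity distributions. But you're measuring frequencies with a titrated panel, and you can apply the same gate to both halves of each pair. What remains should be modest scatter that largely averages out over 42 children. The geometric mean is also the right summary for fold changes.

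So I'd expect your value to be close to the true geometric mean ratio in the banked cells, within ordinary measurement error, with no appreciable bias from processing on several dates.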